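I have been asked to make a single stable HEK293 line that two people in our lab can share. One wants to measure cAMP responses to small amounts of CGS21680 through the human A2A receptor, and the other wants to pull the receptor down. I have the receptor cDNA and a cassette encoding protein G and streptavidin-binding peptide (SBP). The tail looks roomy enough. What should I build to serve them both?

The cAMP work settles the design. With this cassette on its tail, A2A in stable HEK293 lines takes something like 20 to 30 times more agonist to reach half-maximum than with the cassette in front. I would never notice from antagonist binding, which stays tight, or from a saturating dose, which gives a comparable response.

So I will put two protein G domains, a TEV site and SBP before the full-length receptor, without adding a signal peptide. I will also budget for lots of cells, as purification recovery is low.

Is this sure to work? For A2A in these cells, I can rely on potent cAMP responses and on being able to purify the receptor in two steps. Normal receptor regulation isn't established with either placement, so I won't promise that. For a related receptor lacking a signal peptide, the N-terminus would only be my first thing to try, checked by full agonist curves against untagged receptor at similar surface expression. For our shared line, I am going with the N-terminus.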